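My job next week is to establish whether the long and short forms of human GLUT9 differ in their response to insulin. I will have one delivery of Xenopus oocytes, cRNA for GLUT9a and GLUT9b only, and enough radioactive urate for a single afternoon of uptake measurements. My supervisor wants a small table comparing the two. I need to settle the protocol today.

Each count will come from urate that entered an oocyte while insulin acted on the frog's receptor in whatever bath I chose. That bath helps determine the answer. With ND96's 2 mM K⁺, GLUT9a shows no measurable stimulation and GLUT9b has the better fold response. With no K⁺, GLUT9a uptake about triples and the order flips. If I used ND96 from habit, I would wrongly write off the long form.

I'll leave the cells in ND96 until assay day. For insulin exposure and uptake, I'll switch to 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES at pH 7.4 and around 25°C. I need six dishes, covering each isoform and water-injected cells, with either 1 μM insulin or vehicle.

Ratios alone won't do, because in this artificial bath GLUT9b's unstimulated uptake is almost threefold GLUT9a's. After subtracting the appropriate water background, I'll tabulate baseline, absolute gain and fold change, under a heading that says the medium was K⁺-free.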